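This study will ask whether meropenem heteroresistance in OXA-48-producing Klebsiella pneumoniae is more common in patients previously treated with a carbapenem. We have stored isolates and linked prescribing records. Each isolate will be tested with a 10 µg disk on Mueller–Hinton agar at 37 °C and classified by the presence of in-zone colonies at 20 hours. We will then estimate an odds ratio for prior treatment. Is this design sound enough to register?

The customary overnight classification would count some isolates as negative merely because their colonies were not yet visible. In this organism they can emerge between 20 and 40 hours. How often is not established, so we could not reliably correct the odds ratio afterward.

We will therefore take diameters at the standard time, photograph at 20 hours, and leave clear plates unclassified until they have incubated for 40 hours. A susceptible control will accompany them, and growth inside its zone will void the run. Zones remaining clear will be coded screen-negative, without implying proven absence.

Colonies will count as presumptive even with clear controls, since late growth may reflect either resistant subpopulations or ordinary survivors of enzymatic drug depletion. We will confirm species and promptly measure colony and parent MICs together. Clearly raised values will count as supporting heteroresistance. Unchanged values, which suggest depletion or unstable resistance, will be coded as late growth until population analysis profiling is done.

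We will register MIC-supported heteroresistance as the primary outcome and report unresolved late growth separately.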